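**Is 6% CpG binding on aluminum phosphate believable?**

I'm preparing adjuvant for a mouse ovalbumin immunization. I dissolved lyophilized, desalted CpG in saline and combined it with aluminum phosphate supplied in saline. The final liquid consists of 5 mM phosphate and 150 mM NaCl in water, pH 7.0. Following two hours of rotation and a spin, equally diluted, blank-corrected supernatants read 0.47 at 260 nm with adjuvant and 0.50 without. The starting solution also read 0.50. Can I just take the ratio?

**Best answer**

Yes. Your bound fraction is 1 − 0.47/0.50, which gives 6%. The dilution, path length and absorptivity cancel because they are identical for both readings. Low uptake makes sense, as aluminum phosphate carries a negative charge at this pH and repels the oligonucleotide.

The ratio can become unreliable when a mixture includes the detergent LDAO. Around 0.05% can make unbound CpG drop out, seemingly by precipitation, even though the neutral saline looks clear. In such mixtures, modest apparent binding to a negative adjuvant points first to the detergent, and the no-adjuvant tube is affected too. Reports conflict, so anyone using LDAO should check by spinning CpG alone with and without it.

Your liquid is just phosphate, salt and water, so there is no such detergent loss to investigate. Calculate the ratio for independent replicate tubes and give the mean and standard deviation. If a difference of 0.03 absorbance units lies within your scatter, report no detectable adsorption. Otherwise, report about 6%, with most CpG remaining free.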